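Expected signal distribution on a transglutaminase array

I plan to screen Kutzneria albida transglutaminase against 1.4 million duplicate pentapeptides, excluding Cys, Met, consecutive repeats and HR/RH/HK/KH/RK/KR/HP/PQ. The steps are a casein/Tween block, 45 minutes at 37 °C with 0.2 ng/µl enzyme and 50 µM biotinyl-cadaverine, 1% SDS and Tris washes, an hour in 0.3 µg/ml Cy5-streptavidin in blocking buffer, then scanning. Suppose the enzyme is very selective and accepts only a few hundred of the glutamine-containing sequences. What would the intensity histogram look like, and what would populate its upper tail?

Expect one enormous, narrow peak at background and a thin tail extending to much higher intensities. The reproducible upper tail should consist mainly of the accepted glutamine peptides, grouped into families with related flanking residues.

The enzyme joins biotinyl-cadaverine to a glutamine side chain through a covalent bond, which survives the SDS wash that strips away enzyme and adsorbed reagent. Peptides without glutamine, and the great majority of those with it, remain unlabelled. A few hundred substrates among 1.4 million sequences is only about 0.02%, so you will need a logarithmic count axis to see them. The best substrates will be brightest, with weaker ones merging into the shoulder of the background peak.

Direct binding of streptavidin to peptides could compete for such a sparse tail, but the library design largely removes that route. Excluding HP and PQ eliminates the classic HPQ motif and its HP-containing relatives, while the other exclusions reduce strongly basic, sticky sequences. Streptavidin is also at only about 5 nM in blocking buffer. Any remaining linear pentapeptide binders would typically have micromolar or weaker affinity, giving little retention compared with the essentially irreversible capture of biotin.

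Dust and surface defects may produce isolated bright spots, but these will rarely recur in both duplicates. Sequences bright in both copies should reveal the enzyme's preferred context around glutamine.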